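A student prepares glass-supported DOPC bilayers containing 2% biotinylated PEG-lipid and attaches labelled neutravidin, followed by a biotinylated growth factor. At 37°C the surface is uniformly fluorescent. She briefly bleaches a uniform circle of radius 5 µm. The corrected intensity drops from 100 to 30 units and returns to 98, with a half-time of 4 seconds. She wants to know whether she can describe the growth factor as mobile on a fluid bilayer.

**Question 1. When can observations like these conceal a second phase, and does that apply here?**

They can do so when a bilayer is only a few degrees above its melting range. There, binding neutravidin to anchor lipids can apparently induce gel domains too small for light microscopy, while anchors move around them and give full recovery. Such a surface calls for atomic force microscopy before and after coupling, along with a comparison against a fluid reference.

Her lipid, however, is DOPC, which melts at about −17°C. She is working more than fifty degrees above that transition, so a shift of several degrees would leave the membrane thoroughly fluid. The known melting temperature and ordinary photobleaching analysis are enough.

**Question 2. How should she analyse the recovery?**

She first confirms that the intensities have been corrected for both background and fading during imaging, and that the curve has levelled off. She then calculates the mobile fraction, R = (final − postbleach)/(prebleach − postbleach). Her values give (98 − 30)/(100 − 30), or about 0.97, so nearly all the labelled protein moves.

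Next she checks that the half-time was read where the signal was midway between its postbleach and final values, at 64 units. Because the bleach was brief, uniform and circular, she can use D = 0.224w²/t, with radius w and half-time t. This gives 0.224 × 25/4 = 1.4 µm²/s. Repeating the measurement at several positions and on independent bilayers provides the uncertainty.

**Question 3. What can she report?**

She can report that the neutravidin carrying the growth factor is mobile on a fluid bilayer, with a mobile fraction of about 0.97 and a diffusion coefficient of about 1.4 µm²/s. She should state the composition, support, temperature and bleach radius. She needs no nanoscale imaging or composition series for this claim and can proceed with her experiment.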